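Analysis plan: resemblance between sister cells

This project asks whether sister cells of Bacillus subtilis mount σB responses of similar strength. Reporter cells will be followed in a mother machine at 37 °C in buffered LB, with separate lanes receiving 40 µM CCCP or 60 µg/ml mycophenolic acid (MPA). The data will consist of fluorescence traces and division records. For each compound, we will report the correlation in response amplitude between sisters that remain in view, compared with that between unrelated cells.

Reporter induction is about ten times slower with MPA than with CCCP: half-maximal signal takes around 190 minutes and 20 minutes, respectively. The MPA response persists, whereas the CCCP response subsides. A shared early window would thus measure inherited background fluorescence in MPA-treated sisters, which could be mistaken for similar responses.

Time zero will be drug arrival, established with dye. Because these timings derive from one setup, we will first image each compound alone, following MPA every 10 minutes for ten hours or more.

The MPA window will begin once (mean signal − baseline)/(maximum − baseline) remains above 0.9, provisionally at 6–8 hours. Amplitude will be the mean of five frames on a flat stretch, less the lineage's pre-stress value. CCCP amplitude will be taken at its brief peak.

Correlations will be calculated with and without dying cells and crowded channels. DMSO and ΔrsbP lanes will test specificity. Sisters born during induction share reporter protein, so birth times will accompany each estimate.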